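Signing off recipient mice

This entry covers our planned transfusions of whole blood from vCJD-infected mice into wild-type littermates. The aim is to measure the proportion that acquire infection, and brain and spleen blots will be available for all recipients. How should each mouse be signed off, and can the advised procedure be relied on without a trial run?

Intravenous blood is the telling detail: over half of neurologically sick recipients blot negative, and some carry prions.

1. Immunostain cord for PrP, because deposits may occur nowhere else.
2. Record weakness and read brain and cord histology blind, because staining also misses cases.
3. Examine healthy survivors, because appearance cannot exclude deposits.
4. Include age-matched recipients of uninfected mouse blood, to reveal background changes.

Steps 2 to 4 need no trial, although unexplained signs or lesions alone mean only suspected disease. Verify staining on positive and aged negative cord first, then require all four before signing off negatives.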